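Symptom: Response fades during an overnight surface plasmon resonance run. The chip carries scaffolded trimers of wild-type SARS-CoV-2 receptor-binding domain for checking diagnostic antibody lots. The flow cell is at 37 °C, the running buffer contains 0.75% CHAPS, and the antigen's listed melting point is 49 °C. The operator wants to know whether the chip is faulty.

Suspect unfolding. The listed value is detergent-free. This much CHAPS appears to lower it by roughly 12 °C, leaving about half the antigen unfolded at 37 °C.

Load fresh antigen and run near 25 °C. To confirm that setting, record fluorescence melting curves in running buffer with and without CHAPS. Keep the flow cell 10–12 °C under the midpoint in the complete buffer, and below the start of the transition. Evidence across proteins is mixed, and detergents can also stabilise, so remeasure whenever the protein or detergent changes.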